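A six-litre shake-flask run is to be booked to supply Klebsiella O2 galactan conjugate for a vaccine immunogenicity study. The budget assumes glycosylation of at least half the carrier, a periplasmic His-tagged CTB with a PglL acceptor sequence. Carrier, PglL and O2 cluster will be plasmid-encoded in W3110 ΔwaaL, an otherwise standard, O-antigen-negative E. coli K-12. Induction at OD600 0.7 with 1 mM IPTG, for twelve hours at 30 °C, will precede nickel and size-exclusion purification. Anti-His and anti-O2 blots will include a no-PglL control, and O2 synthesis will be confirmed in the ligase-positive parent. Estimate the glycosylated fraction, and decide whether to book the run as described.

Deleting waaL stops the ligase competing for lipid-linked glycan, which should leave O2 galactan available to PglL. If I saw an anti-O2 ladder above CTB, matched on anti-His and absent without PglL, I would believe it was conjugate. But a bright ladder could come from a small share of the carrier, and O2 synthesis in the parent shows only that the polymer can be made. Neither establishes the half that the budget needs.

Now suppose most of the CTB ran near its unmodified size. I might blame weak PglL expression or short induction, but the acceptor could also be occupied by something too small to notice. K-12 lacks O antigen because wbbL, its rhamnosyltransferase gene, is disrupted, while the rest of its O16 machinery remains. WecA still makes undecaprenyl-pyrophosphate-GlcNAc, and the native Wzx can flip that unextended primer into the periplasm. PglL is permissive enough to transfer a single sugar, and without WaaL those stubs are no longer drained onto the lipid A core.

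The galactan needs that same primer, extended in the cytoplasm and exported through Wzm and Wzt. The host pathway can therefore both divert its precursor and cap the acceptor serine irreversibly. Capped carrier would be negative with anti-O2 and almost indistinguishable from the no-PglL band with anti-His. Purification could enrich whatever true conjugate formed, but could not recover the lost yield. Removing WecA is no remedy, since O2 needs it too.

I cannot calculate the balance of these routes from the design. My estimate is that a minority of the carrier will bear O2 polymer, perhaps 10 to 30 percent, with wide uncertainty, so a substantial shortfall is a real risk.

I would not book six litres yet. I would first induce one small culture and measure the ladder's share of total carrier on an unsaturated anti-His blot, before size exclusion. If it reaches half, book the run. If it falls short, delete the residual O16 cluster including wzx, keeping glf supplied by the O2 plasmid, and scale up once that strain meets the same threshold.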